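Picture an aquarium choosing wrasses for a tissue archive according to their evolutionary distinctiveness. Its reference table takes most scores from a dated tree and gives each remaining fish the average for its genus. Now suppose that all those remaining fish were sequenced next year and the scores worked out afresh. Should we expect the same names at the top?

We cannot count on it. In turtles, tree-derived scores hold up while many imputed ones fall. Genus averages also tend to overshoot in land vertebrates, though another method undershoots. Labs' findings are mixed, so for wrasses this is a risk to test.

Keep the two kinds of score apart. Take well-sampled dated trees completed to include every wrasse, share each branch's length equally among its descendant species, and total each fish's shares. See how each kind has moved, then choose your fish by their median totals across trees.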